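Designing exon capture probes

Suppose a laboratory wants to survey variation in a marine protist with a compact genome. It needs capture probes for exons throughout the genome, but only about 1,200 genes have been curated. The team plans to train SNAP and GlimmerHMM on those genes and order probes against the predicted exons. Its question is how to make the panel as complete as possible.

Predicted exons come from models trained on genes plus flanking DNA, and missed exons get no probes. Customary 1,000-base flanks can reduce SNAP's exon recovery by up to roughly ten points, while GlimmerHMM changes little. Evidence is limited, so compare before ordering. Train each program on identical genes with 250, 500 and 1,000 bases per side. Within held-out genes, count exact exon matches as fractions of known and predicted exons. Select each program's length separately, check it by resampling the training genes, and test once on a reserved chromosome. Then design the probes.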